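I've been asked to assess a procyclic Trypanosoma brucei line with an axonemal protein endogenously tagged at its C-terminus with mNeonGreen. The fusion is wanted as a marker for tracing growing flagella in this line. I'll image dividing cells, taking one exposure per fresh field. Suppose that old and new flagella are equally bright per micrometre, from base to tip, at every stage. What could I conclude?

Bleaching is the obvious worry, but a single exposure gives both flagella the same brief illumination.

More interesting is that I'd be watching the product of an edited gene arrive in a growing structure. Editing can change when a protein is made or admitted, which misleads anyone who takes its schedule for the original's. In T. brucei, a C-terminal tag can erase a late protein's preference for the old flagellum, possibly by replacing the 3′ untranslated region or disturbing binding.

That may well happen here. But it can only produce a wrong answer if I claim something about the native protein, and my question concerns the fusion itself. A marker that arrives early because of its tag traces the flagellum just as well.

I'd conclude that the fusion enters growing axonemes and labels their whole length, so it suits the job. I'll use this one line and go straight on to tracing.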